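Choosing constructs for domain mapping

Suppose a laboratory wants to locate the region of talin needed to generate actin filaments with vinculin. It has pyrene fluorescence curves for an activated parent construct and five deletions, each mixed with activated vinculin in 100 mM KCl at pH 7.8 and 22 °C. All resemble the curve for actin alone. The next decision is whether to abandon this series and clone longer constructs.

A deletion is informative only where its parent is active. Here the buffer may have silenced the entire series. Salt screens electrostatic contacts, and in cool, alkaline solution it can eliminate talin-vinculin nucleation. Warmth and neutral pH favor assembly and permit strong stimulation at 100 mM KCl, although their separate contributions are unknown.

Before cloning, retest the parent with all three conditions matched: 37 °C, pH 7.0 and 100 mM KCl. Adjust the buffer while warm, and begin with about 2 µM actin, using less if the lag disappears. Include each partner separately, and divide every maximum slope by the corresponding value for actin alone.

In parallel, check the complex at 20 °C, pH 7.8 and 25 mM KCl. A parent that fails both tests may be damaged or incompletely activated. Talin requires release of autoinhibition beyond exposure of its vinculin-binding sites, and vinculin requires disruption of both head-tail contacts.

Once the parent works, compare the deletions in the warm buffer and confirm losses of nucleation by TIRF filament counting.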